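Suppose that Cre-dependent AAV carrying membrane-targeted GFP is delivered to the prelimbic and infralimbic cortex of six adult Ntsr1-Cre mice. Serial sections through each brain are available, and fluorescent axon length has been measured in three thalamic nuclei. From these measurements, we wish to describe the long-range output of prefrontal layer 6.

Labeled axons come from whichever infected cells express Cre, and those cells can differ between cortical areas. Thalamic signal therefore depends on both their number and their identity. Prefrontal identity varies between labs: GN220 can yield few layer 5a cells innervating accumbens, whereas a line listed as GN209 can yield mainly layer 6 corticothalamic cells. Because founder line is an untested explanation, neither the name nor thalamic measurements alone settle what you traced. It follows that you must confirm the line, count cells in layers counterstained for calbindin, Ctip2 and FoxP2, and image immunostained axons in both accumbens and thalamus.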